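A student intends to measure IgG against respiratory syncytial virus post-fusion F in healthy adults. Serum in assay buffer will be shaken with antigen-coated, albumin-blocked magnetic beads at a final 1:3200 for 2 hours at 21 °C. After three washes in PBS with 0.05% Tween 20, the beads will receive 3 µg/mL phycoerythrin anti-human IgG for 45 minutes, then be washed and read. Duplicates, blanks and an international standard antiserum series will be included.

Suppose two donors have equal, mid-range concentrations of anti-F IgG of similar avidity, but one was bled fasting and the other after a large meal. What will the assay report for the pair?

If the pair came out falsely different despite good blanks, duplicates and standards, the likeliest hidden step would be the serum incubation. Blanks contain no donor serum, the standard has its own matrix, and duplicates share any interference. Triglyceride-rich lipoproteins from the meal could conceivably coat the beads and hinder antibody binding, or promote nonspecific sticking, without any control revealing it.

The dilution makes this very unlikely. Even a heavy postprandial triglyceride level of roughly 5 mg/mL falls to about 1.6 µg/mL at 1:3200. That trace would have to obstruct a substantial share of specific, high-affinity binding on albumin-blocked beads over two hours of shaking, and lipoproteins have no particular affinity for F protein.

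Turbidity could also distort an optical measurement, but it is negligible at this dilution. Three detergent washes then remove the serum before the label is added, and fluorescence is read from the washed beads.

The assay should therefore report essentially the same mid-range anti-F IgG concentration for both donors, within ordinary assay variation. Fasting is unnecessary, and the protocol can be used as planned.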